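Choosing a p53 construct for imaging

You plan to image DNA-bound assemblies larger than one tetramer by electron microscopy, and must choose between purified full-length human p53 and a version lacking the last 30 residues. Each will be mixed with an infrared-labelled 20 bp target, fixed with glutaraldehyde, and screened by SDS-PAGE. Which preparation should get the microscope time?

Likely difficulty: Picking the strongest upper protein bands can select empty assemblies, because fixed p53 forms those bands without DNA. The same gel can supply the missing evidence. Despite its poor reactivity with glutaraldehyde, a short duplex accompanies either fixed construct through cold SDS-PAGE.

Procedure: For each construct, prepare 50 µl containing at most 2.5 µg protein and 250 ng probe, using matched amounts. Incubate for 5 minutes on ice, then 15 minutes at 25°C. Treat with 5 µl fresh 0.25% glutaraldehyde for 20 minutes at 25°C. Skip heating and standardise the time in SDS. Separate on a 4–12% MOPS SDS gel for about 3.5 hours at 150 V and 4°C. Record the fluorescence before staining the protein.

Interpretation: Nonspecific DNA also labels the single tetramer and, faintly, the double, so include a reaction with a differently labelled nonspecific competitor. Brightness cannot give absolute occupancy, because the fraction retained is unknown.

Decision: Take forward the construct whose double and triple tetramers most clearly carry target DNA under competition.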